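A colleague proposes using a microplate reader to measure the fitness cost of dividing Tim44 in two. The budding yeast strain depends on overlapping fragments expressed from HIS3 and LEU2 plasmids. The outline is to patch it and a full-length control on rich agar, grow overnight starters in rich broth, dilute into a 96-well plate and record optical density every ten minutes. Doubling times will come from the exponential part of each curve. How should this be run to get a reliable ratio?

The readings and curve fitting are fine, but the culturing needs to change. A strain living on overlapping Tim44 halves can regain full-length protein after one night in nonselective medium. Being alive does not prove that it still depends on both plasmids, since intact Tim44 meets the same need. The full-length strain grows faster, so the proposed starters could shrink the very difference being measured. Optical density cannot tell you which protein the cells contain.

I would revise the plan as follows.

1. Maintain the split strain on agar lacking histidine and leucine. Give the control both markers, using an empty vector if necessary, so that the strains can share a medium.

2. Grow starters from separate colonies in glucose medium with both selections at 30°C, and take them in log phase. Under this combination, full-length protein is undetectable in mitochondria. Selection probably accounts for that, although it has not been separated from richness, growth phase and sampling.

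3. Use the same selective medium and temperature in the reader. A long run is another round of propagation.

4. Save cells from each starter, and collect more at the end of the interval you will fit. Pool spare replicate wells from the same colony if you need more material.

5. Immunoblot these samples beside the full-length control, with antibodies that detect each fragment and the intact protein. Confirm that the control band is clear at the loading you use.

6. Exclude any culture with a full-length band, and repeat it from a verified colony. Recheck any line that has been passaged for a long time, even under selection.

If a rich-medium comparison is wanted too, a spot test read after two to three days still shows the defect. Throw those plates away after imaging, and calculate the ratio from the selective cultures that pass the blot.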